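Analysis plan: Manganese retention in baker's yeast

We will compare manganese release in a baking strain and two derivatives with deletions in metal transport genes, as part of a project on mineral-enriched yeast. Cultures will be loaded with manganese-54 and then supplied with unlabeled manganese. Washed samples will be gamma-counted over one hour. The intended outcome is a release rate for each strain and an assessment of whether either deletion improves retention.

Dose selection. We will first determine each strain's half-inhibitory manganese concentration for growth (IC50). Chases will span several doses, starting near one tenth of that value while greatly exceeding the tracer. A single strong chase is unsuitable because it could flood a sensitive derivative, inhibiting it or diluting its internal label. That strain would then appear to retain manganese better for reasons created by the assay.

Metal content. Total manganese per cell will be measured by ICP-MS in matched nonradioactive cultures before and after every chase. Gamma counts cannot supply this information, and no rate will be interpreted without it.

Continuing uptake. We will calculate the share of tracer uptake that persists as (Km + L)/(Km + L + U), using the uptake constant Km, tracer concentration L and chase concentration U. If this share is appreciable, rates will be described as net release. A parallel EDTA chase will test the effect of suppressing uptake without supplying metal.

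Curve fitting. Counts will be fitted to C(t) = C0 × exp(−kt), with initial rate k × C0. We will also report k and the fraction of label retained beside an unchased control, since an intercept above the measured load exaggerates the initial rate.

Decision rule. A dose will be classed as overload if label loss slows while total manganese rises steeply, and the strain comparison will use lower doses. We will not describe such slowing as a fall in total export, because tracer flux also depends on the labeled fraction of the exportable pool. Every rate will be listed with its dose relative to the IC50 and its final manganese content.

Limitations. These precautions rest on limited work with zinc in one bacterial species. Yeast may behave differently, and strains with ample export capacity may show no slowdown. Our dose series will check this, but will not separate inhibition, internal dilution and surface-bound metal.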